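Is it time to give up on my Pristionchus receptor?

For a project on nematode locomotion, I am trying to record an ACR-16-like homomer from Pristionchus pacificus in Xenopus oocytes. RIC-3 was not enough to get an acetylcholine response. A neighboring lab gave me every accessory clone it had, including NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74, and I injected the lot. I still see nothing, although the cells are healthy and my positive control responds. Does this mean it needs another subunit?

The usual move is to throw in every helper and assume that the spare ones are harmless, but they can wipe out a current that one alone would have rescued. Your blank traces neither eliminate those proteins nor show that a subunit is missing.

Keep receptor plus RIC-3 as your reference, and prepare three more tubes, one with NRA-2, one with NRA-4 and one with EMC-6. Yes, split the NRA pair. Give each oocyte 50 nL containing 12.5 ng of each cRNA. Test 12 to 15 per tube with 100 µM acetylcholine, alongside your positive control on the same days, and don't quit before day three. Look for tens of nanoamperes.

If a winner holds up in a second batch, try extras individually, with unrelated cRNA evening out the totals. An extra earns its place only by beating that winner. If there is no winner, try pairs.

This advice rests mostly on one difficult receptor, and some combinations do help. Leave established sets alone, such as RIC-3, UNC-50 and UNC-74 for heteromeric levamisole receptors.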